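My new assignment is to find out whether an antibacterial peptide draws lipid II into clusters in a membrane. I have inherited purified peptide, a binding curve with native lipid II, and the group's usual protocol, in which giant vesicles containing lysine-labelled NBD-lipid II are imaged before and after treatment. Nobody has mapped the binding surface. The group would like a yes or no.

I could not trust a no from that protocol. This peptide might grip the pentapeptide, and a dye on the lysine could then suppress the very clustering I am looking for. Evidence for that effect is slim, but I have no membrane data ruling the stem out. I will therefore click NBD-alkyne onto lipid II bearing an azide at the tail's far end, and image vesicles containing about 0.4 mol%. Because that dye could also interfere, I will check assembly by atomic force microscopy on bilayers with and without 1 mol% native lipid II.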